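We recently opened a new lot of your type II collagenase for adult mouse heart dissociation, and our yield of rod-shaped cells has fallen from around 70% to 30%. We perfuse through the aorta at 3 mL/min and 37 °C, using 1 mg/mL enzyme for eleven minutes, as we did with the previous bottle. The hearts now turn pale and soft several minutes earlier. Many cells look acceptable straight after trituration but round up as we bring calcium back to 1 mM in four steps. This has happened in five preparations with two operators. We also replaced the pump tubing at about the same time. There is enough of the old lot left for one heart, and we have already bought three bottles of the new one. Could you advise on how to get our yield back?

Earlier softening followed by calcium intolerance points to overdigestion. Lots differ in both collagenase and secondary protease activity, so your three bottles are very likely usable at a lower dose.

1. Rule out the tubing before using another heart. Confirm 3 mL/min by timed collection and 37 °C at the cannula, check for bubbles, and flush well. If the material changed, return to the original type.

2. Compare the certificates of analysis and match your previous units per mL. Go lower if caseinase, clostripain or tryptic activity is higher. Without those figures, start at 0.7 mg/mL.

3. Stop when the heart reaches its familiar softness, even if that is before eleven minutes. Quench promptly in 5 to 10% serum and triturate gently.

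4. If cells still round up, try 0.5 mg/mL with 0.1% BSA, and allow four to five minutes per calcium step. Count rods before and after calcium, since survival is your best guide.

5. If two or three adjusted preparations fail, use the remaining old lot with the new tubing. A good yield implicates the enzyme, while a poor one points to the rig or buffers.

Should the new lot remain unworkable, send us both lot numbers and your counts, and ask about a closer match. Keep the spare bottles unopened until then.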